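A slab of thawed human brain sits in metal salts for a month during Golgi-Cox staining, which outlines individual neurons. Kept warm, the unfixed tissue digests itself, probably before the stain gets in, and few neurons appear. Ice water preserves far more. I take from this that material carrying its own enzymes can destroy a feature while I wait to capture it.

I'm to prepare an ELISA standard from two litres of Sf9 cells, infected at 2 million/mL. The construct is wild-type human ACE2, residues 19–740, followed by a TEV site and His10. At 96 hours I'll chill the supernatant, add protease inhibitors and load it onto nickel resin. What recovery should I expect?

Here the enzyme is ACE2 itself, a zinc carboxypeptidase, and the vulnerable feature is its terminal tag. Nickel, like the stain, will find only what is left. I should expect low recovery that resembles failed expression, with plenty of ACE2 flowing through. However, I can't keep producing cells on ice, and chilling or inhibiting at harvest comes too late.

The protein probably removes its own tag during culture, so protection has to be there from the start. EDTA at infection works, but leaves 1 mg/L or less. My standard needn't be active, so I'll introduce T371W to obstruct the pocket, use no EDTA, and expect about 10 mg/L, or 20 mg altogether. Before using it, I'll check that both ELISA antibodies recognise it as well as wild type.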